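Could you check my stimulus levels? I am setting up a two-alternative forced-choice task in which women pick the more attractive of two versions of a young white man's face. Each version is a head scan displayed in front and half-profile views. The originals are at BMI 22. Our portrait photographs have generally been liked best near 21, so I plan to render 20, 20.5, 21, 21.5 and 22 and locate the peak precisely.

Widen the range before you render anything. Your estimate belongs to frontal photographs, and men's faces in two-view 3D tend to be preferred roughly one and a half BMI units heavier. The peak could sit at or beyond your top level, where you could not locate it.

First, center the levels near 22. Fifteen steps from 18 to 26 leave room for preference to fall away on both sides.

Second, pilot photographs and scans of the same men with the same women, randomizing block order. Recruiting from your old pool will not rescue the old estimate, because format matters much more than the choice among similar raters.

Third, fit each woman's peak in each format, take scan minus photograph, and average across women. This gives your own offset.

Finally, compare each format's peak with 22 separately. The preference for slimming may disappear in the scans.

The expected shift rests on limited evidence from slider tasks, and its cause is unknown, so let the pilot settle its size for forced choice.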